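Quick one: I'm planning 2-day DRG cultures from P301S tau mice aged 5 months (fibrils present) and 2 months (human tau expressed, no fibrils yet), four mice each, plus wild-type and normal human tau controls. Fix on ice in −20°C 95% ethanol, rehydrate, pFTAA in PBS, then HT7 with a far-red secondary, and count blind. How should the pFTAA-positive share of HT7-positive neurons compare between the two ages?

If this gave me a wrong answer with clean controls, I'd look first at fixation. Wild-type and normal human tau neurons can't reveal an artefact peculiar to mutant tau, so could ethanol convert soluble P301S tau into something pFTAA binds?

Ethanol precipitates proteins and can alter their secondary structure, but bright pFTAA staining depends on repetitive grooves along stacked cross-beta assemblies. Building these from highly soluble tau takes nucleation and growth, whereas cold fixation rapidly immobilises it. To erase the age difference, ethanol would have to create abundant fibrils in many young neurons, which I find unlikely. The 2-month cultures also test this directly, since they contain the same mutant protein and receive the same fixative. An artefact confined to older neurons would itself require an age-dependent change in their tau.

I also wonder whether fibril-bearing neurons survive dissociation less well. That could lower the 5-month share, but they would have to be almost entirely lost within two days to hide the contrast.

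I expect a clearly higher pFTAA-positive share at 5 months, with a substantial subset of HT7-positive neurons labelled, against few or none at 2 months. Both control lines should be essentially pFTAA-negative, and wild-type cultures will also lack HT7 staining. I'd run it as planned.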